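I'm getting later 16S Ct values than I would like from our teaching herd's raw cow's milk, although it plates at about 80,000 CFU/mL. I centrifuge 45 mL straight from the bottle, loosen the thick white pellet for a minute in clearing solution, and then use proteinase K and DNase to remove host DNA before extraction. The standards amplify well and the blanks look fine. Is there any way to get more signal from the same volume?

That thick white pellet is casein, packed around your bacteria because the milk was spun untreated. Brief clearing afterward, even with seemingly ample EDTA, probably leaves enough to hamper proteinase K. Prevent the clot by mixing your 45 mL with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before it enters the centrifuge. In your workflow, expect Ct to fall by up to about two cycles, roughly tripling or quadrupling the signal. Evidence is sparse, so verify this with replicates of one milk prepared each way.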